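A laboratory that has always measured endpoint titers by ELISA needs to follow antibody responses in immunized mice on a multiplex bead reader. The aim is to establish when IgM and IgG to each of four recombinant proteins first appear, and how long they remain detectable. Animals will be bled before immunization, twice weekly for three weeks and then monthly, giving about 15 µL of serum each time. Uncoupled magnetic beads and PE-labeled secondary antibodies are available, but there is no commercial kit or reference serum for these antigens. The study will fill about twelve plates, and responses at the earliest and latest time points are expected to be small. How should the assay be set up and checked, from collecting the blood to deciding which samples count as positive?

Build the assay around a homemade reference pool and a fixed cutoff, and check for complement interference, which can hide weak early and late responses. Dilution alone may not rescue IgM.

1. Collect blood consistently within approved volume limits, clot, spin and freeze aliquots at -80°C.
2. Couple one batch per antigen by EDC/sulfo-NHS, starting at 5 µg per million beads. Include an irrelevant protein with the same tag.
3. Pool early and late pilot immune sera separately. Check dilution linearity, antigen inhibition and singleplex versus multiplex agreement.
4. Heating inactivates complement, but its benefit varies between assays. Compare pools and negatives at 1:20 to 1:160, unheated and heated before dilution (56°C, 30 minutes, once). Use whichever condition best separates weak positives from negatives throughout.
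5. Starting with heated serum at 1:20, incubate 50 µL with 1,500 beads per region for an hour. Wash, add isotype-specific PE secondaries (2 to 4 µg/mL, separate wells) for 30 minutes, wash and read.
6. Keep each mouse on one plate, with reference dilutions, blanks and weak positives.
7. Call positives above both the preimmune mean plus three SD (log MFI, per antigen and isotype) and twice that mouse's baseline. Use about 25 identically treated preimmune sera, since heating can raise background. Repeat borderline samples.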